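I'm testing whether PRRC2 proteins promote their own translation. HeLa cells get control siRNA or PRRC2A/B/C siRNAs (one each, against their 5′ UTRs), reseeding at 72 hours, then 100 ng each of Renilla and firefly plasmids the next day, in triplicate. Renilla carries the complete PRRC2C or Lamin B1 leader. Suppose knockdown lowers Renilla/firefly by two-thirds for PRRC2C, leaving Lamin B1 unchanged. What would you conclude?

Luciferase reflects mRNA abundance as well as translation, so could knockdown lower this reporter's mRNA? Here it should. Your PRRC2C siRNA targets the 5′ UTR, and the reporter carries that complete leader, including the target site. Loaded RISC will still be active on day four and should cleave the reporter transcript. Lamin B1 and firefly lack the site, so direct silencing predicts exactly your pattern, and could easily produce a two-thirds drop.

I'd repeat with coding-sequence siRNAs, or mutate the reporter's target site, and measure reporter mRNA alongside activity. As it stands, the likely explanation is that the siRNA silences your reporter, and you can't conclude that PRRC2 proteins promote their own translation.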